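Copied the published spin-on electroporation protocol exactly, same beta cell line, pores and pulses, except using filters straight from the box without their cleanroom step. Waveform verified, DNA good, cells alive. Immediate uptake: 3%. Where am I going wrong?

The skipped cleanroom step is the likeliest culprit, and it was probably an alumina coating. Freshly spun cells need close contact to concentrate the field at each pore, and spinning alone doesn't ensure it. Beta cells such as INS-1 take up little plasmid on stock polycarbonate, with or without its usual PVP wetting agent, and far more on alumina, probably because they adhere and seal sooner. Check what that step actually did, because the fix depends on it.

1. If it was alumina, ask a facility to coat a batch to their recipe, or with about 12 nm by atomic layer deposition at 90 °C. Don't count on fibronectin as a substitute when pulsing within minutes. If it was plasma treatment, use a benchtop plasma cleaner. Meanwhile, you could try 0.01% poly-L-lysine for 30 minutes and rinse well, as excess traps DNA.

2. If it was deposition followed by etching, they probably made nanostraws, which flat filters won't reproduce. Ask the authors for spares or buy them.

3. Your filters may also be wetting poorly, particularly if they are PVP-free. Prewet with 70% ethanol, rinse thoroughly and check for bubbles underneath. Measure current too, since the voltage waveform can look perfect across blocked pores.

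Next run, keep the pulses unchanged and compare stock filters, treated filters and cells attached overnight, with an unpulsed control. If overnight attachment rescues uptake, contact is the problem, and you have a fallback method. If everything fails, confirm that the DNA side is negative and try propidium iodide underneath. Dye entry without DNA suggests that the plasmid is sticking or struggling through the pores.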